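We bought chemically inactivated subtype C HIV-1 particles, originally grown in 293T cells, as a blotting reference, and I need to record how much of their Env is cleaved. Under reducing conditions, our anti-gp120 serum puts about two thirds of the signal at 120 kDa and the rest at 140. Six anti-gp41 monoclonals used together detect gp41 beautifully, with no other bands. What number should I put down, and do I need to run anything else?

Hold off on a number, because that upper third is probably gp160. Combining six antibodies does not guarantee that they see precursor, however good the gp41 band looks. This failure has not been established across strains, so test your material.

Above all, blot with an antibody against the membrane-proximal external region. Subtype C often lacks the 2F5 epitope, so consult the supplier's sequence and consider 4E10 or 10E8. Load Env-free particles and a comparable quantity of reference gp160, which must be detected before a negative means anything. Weak specific binding to the upper band, sparing the lower, points to precursor.

For corroboration, fully deglycosylate a denatured, reduced sample with PNGase F, not Endo H. Anti-gp120 should reveal roughly 60 and 90 kDa products if precursor is present, and only the smaller one otherwise. GNA lectin at about 2 µg/ml should favor precursor too.

If the assignment holds, divide the lower anti-gp120 intensity by the sum of both, avoiding saturation and subtracting background. You would record approximately two thirds cleaved.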